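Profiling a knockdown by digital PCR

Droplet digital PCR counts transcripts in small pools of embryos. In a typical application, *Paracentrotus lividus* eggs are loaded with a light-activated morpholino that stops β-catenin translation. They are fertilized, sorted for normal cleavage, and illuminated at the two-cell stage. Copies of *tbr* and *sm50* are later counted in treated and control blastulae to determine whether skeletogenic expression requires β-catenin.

Precise counting cannot expose a requirement that has already been met. These genes need β-catenin, yet the protein translated in approximately the first 20 minutes after fertilization supports near-normal transcript levels, even in embryos that become animalized. Illumination at two cells therefore comes too late.

Release the morpholino with 365 nm light before insemination, keeping later-illuminated siblings, light-only controls and unilluminated controls. Verify that early release silences a reporter carrying the target site. Expression lost only with early release demonstrates dependence. The interval is lightly replicated, so check it at your culture temperature.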